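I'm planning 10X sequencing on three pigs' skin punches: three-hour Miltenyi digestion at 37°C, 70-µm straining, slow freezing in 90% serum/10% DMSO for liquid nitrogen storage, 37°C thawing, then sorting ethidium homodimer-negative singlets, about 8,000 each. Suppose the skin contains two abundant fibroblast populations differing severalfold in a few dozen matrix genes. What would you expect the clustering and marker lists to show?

If I imagine this giving the wrong answer despite good viability, clean singlet gates and respectable libraries, I have to look for something that changed the living cells or decided which ones reached the sorter. Ethidium exclusion only tells me that a membrane is intact.

My first suspect is freezing, which might degrade RNA or provoke a stress response. But fibroblasts tolerate slow freezing in serum and DMSO well, transcription stops during storage, and the sort removes most badly damaged cells. To erase the distinction, the damage would have to flatten severalfold differences across dozens of genes, many abundantly expressed. With prompt handling after thawing, I'd expect only a modest loss of counts.

The three hours at 37°C are a stronger suspect, because the cells are transcribing throughout. FOS, JUN, EGR1, heat-shock genes and some chemokines will probably rise, and agreement between pigs wouldn't expose that, since all get the same treatment. Still, major matrix transcripts generally persist for many hours, so the response should sit on top of the original identities. It could create a stressed subcluster that I might mistake for a third subtype, but is unlikely to merge the two real ones.

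Could one population stay behind in undigested dermis on the strainer? Unequal release could certainly shift the proportions. However, even if only half the sorted cells yield profiles, I have roughly 12,000, and a population reduced to 2% still supplies about 240. An abundant population would have to be almost entirely lost to escape detection.

I therefore expect two distinguishable fibroblast clusters, each represented in all three pigs, alongside keratinocyte, endothelial, mural and immune clusters. Both should express general fibroblast genes such as DCN, LUM and PDGFRA, and comparing them directly should put many of the differing matrix genes near the top of the marker lists, with some weakly expressed ones missed. I'd read stress markers as probable handling effects and cluster sizes as only approximate tissue proportions.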